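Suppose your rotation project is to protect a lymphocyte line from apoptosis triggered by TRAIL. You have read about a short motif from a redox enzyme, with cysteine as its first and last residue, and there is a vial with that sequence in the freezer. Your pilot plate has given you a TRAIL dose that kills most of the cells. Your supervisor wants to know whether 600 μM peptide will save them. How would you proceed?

The same residues can have opposite effects depending on how the chain ends. A peptide with terminal cysteines may protect when capped and severely damage cells when uncapped. Papers often print only the sequence, and suppliers leave the ends free by default.

So first, compare the vial's certificate with the published methods. H- and -OH mean free ends, while Ac- and -NH2 mean caps.

Second, obtain the peptide and its controls acetylated and amidated. This is the decision that matters most. If your vial is uncapped, expect it to harm cells at your dose and give little or no rescue. A free amine beside a thiol may promote metal-catalyzed peroxide production, which purity, counterion exchange and fresh solutions would not prevent. The evidence is thin, though. We don't know the mechanism, the threshold or which end matters, and the warning isn't established for purely internal cysteines, cyclic peptides or proteins.

Third, check for yourself. Titrate peptide alone from 10 to 600 μM, ideally in both forms, using your real medium, density and duration. Calculate viability as 100 × (treated − blank)/(untreated − blank), and keep doses leaving roughly 90% or more. If cells die, add catalase to test the peroxide idea.

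Fourth, reduce the capped peptide with dithiothreitol for 30 minutes at 37°C, using at least one molecule per disulfide. Settle the amount with Ellman's reagent, allowing for the reductant's own signal, and match carryover in every control.

Fifth, add peptide and TRAIL together. Include a cysteine-to-serine analog to test thiol dependence, remembering that a harmless analog cannot show that the cysteine peptide is safe.

Finally, measure both ATP and membrane integrity, because less staining without preserved ATP may mean death was merely delayed. When you change cells or death pathway, titrate again, since both the useful dose and the benefit can shift.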